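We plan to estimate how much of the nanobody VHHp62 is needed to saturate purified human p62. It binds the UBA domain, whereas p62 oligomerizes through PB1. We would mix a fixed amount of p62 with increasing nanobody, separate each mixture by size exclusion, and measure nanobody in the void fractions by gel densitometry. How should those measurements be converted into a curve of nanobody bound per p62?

Begin with what the column separates. A particle of n subunits, each of mass m and carrying on average f nanobodies of mass b, has mass

M = n(m + fb).

For comparable shapes, smaller particles elute later. Dividing by the starting mass, n₀m, gives

M/M₀ = (n/n₀)(1 + fb/m).

With b near 15 kDa and m near 48 kDa, one nanobody per subunit adds about 30%. Counting only the void assumes that n stays large. Yet this nanobody breaks up p62 oligomers, by an unknown mechanism, despite its distance from PB1. The fall in n outweighs the added mass, and p62 elutes near an assembly-defective mutant. Void measurements therefore miss bound nanobody.

Run nanobody alone and the K7A/D69A mutant as references, analyze every fraction, and exclude precipitation and proteolysis. Using calibrated bands, calculate

f = Σ(moles of comigrating nanobody) / Σ(moles of intact p62),

correcting for overlapping free nanobody. Dissociation during the run can lower this estimate. Build the curve from all p62-containing fractions, and report it as binding accompanied by disassembly.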